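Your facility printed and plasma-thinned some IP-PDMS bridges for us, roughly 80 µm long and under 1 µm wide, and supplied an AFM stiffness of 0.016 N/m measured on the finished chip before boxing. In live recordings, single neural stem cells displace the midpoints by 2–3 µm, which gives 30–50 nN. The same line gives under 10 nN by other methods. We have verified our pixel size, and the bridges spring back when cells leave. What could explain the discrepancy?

The likeliest explanation is that the AFM measurement was made dry. Slender IP-PDMS bridges can be several times softer once immersed, possibly because liquid relaxes tension left by shrinkage. Provisionally dividing by about six gives 5 to 8 nN, but the factor may differ for plasma-thinned bridges.

Ask us to confirm the conditions and repeat the AFM on a soaked chip in medium at 37°C, with a freshly calibrated probe. Use one of your spares, as plasma leaves a stiff skin that can crack during shipping or wetting. Push sideways at midspan, with the chip mounted at 90°, or use a lateral force probe or calibrated glass microneedle. Cover the full 2 to 3 µm, since stretching can stiffen a bridge, and reanalyse your recordings with that curve. Don't replace or rescale it with models that omit built-in tension, which can underestimate stiffness and exaggerate stiffening.

The next suspect is that we measured vertical stiffness, while your cells pull sideways. Printed bridges are often taller than they are wide, because the writing voxel is elongated vertically, so check by tilted SEM on a spare. For a rectangular beam in bending, lateral stiffness is the vertical value multiplied by (width/height) squared, although tension reduces this correction. A wet lateral calibration settles both questions.

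Until then, report displacements, and bear in mind that cells can pull differently on different substrates, so the methods may never agree exactly.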